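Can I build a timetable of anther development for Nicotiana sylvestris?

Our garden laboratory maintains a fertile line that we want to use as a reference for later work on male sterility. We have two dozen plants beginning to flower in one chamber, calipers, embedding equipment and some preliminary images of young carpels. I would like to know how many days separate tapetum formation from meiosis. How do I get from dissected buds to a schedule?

Best answer: The customary shortcut is to match carpels to the cultivated tobacco staging table and read off the anther stage. But stages have unequal durations, and slowly closing carpels can span several. Even in cultivated tobacco, the inner tapetum precedes fusion by roughly two days under short days. That estimate has narrow support, so establish your species' sequence directly.

1. Reserve some plants for daily corolla measurements. Plot log length against time and check that successive flowers have straight, nearly parallel traces. If they do not, use pistil length to order buds without assigning days.
2. Choose a reference length R within that exponential range. Each flower reaches it at t = t2 − (t2 − t1) × ln(L2/R)/ln(L2/L1), where L1 and L2 bracket R at times t1 and t2.
3. Calculate the intervals between successive flowers on a cyme. These are plastochrons. Average them by position, because they can change substantially along the branch.
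4. Harvest cymes from the other plants, numbering flowers from oldest to youngest. Calculate the plastochron index, n + ln(Ln/R)/ln(Ln/Lnext), where flower n is the youngest exceeding R, Ln is its corolla length and Lnext is its successor's.
5. Multiply the index's fractional part by the plastochron between those two flowers. This gives flower n's age since reaching R. Subtract successive plastochrons to age the younger buds.
6. Section each bud and score carpel fusion, inner tapetum, outer tapetum and meiosis separately. This is the essential step. Check the epidermises before calling tips fused. For surface images of the same specimen, take dental impressions before fixation and image the casts.
7. Measure each pistil, using sections below 3 mm.
8. Plot every marker against age and pistil length. Retain conflicting buds, and reject external markers that persist across the event they should predict.

Read your interval from the anther transitions. Allow for age uncertainty of around a day, and recalibrate for new genotypes or lighting.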